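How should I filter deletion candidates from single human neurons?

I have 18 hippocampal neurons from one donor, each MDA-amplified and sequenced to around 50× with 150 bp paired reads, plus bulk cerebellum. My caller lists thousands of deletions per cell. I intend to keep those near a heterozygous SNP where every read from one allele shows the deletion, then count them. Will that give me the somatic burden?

Expect that rule to throw away nearly a third of the real deletions you can phase. Phasing does expose MDA chimeras, but mapping and clipping errors often disguise a deletion read as reference. Forgive one such read, then use a fitted support cutoff to handle the extra artifacts.

Start by relabeling reads against a consensus of each breakpoint's clipped bases. A read is support if its identity exceeds 70% and it is clipped within 3 bp, or is unclipped but mismatches the reference. Add flanking pairs whose inserts exceed the mean by more than three standard deviations.

Now phase, requiring two or more supporting reads. The allele with more support is the deletion haplotype. **Reject the site if, at any linked SNP, that haplotype has two or more non-supporting reads, or the opposite one has any support.**

Also drop sites where over 40% of supporting pairs are inverted, or where heterozygous SNPs within the deletion average above 10% minor allele fraction. Use the cerebellum to remove germline events, and discard anything it covers too poorly to judge.

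Next, calibrate each neuron. Divide the number of candidates with c supporting reads by the number of positions with c phaseable reads to get T(c). Fit T(c) = k1 + k2·exp(−k3(c−2)), keeping all parameters nonnegative. The constant represents real deletions and the exponential represents errors, E(c). Your cutoff is the lowest count from which the upward sums give ΣE/ΣT < 0.1. Omit neurons that won't fit or show no decay.

For burden, scale k1 to the genome. Counting calls misses the roughly three quarters you cannot phase.

Finally, compare how many known, phaseable germline heterozygous deletions survive with zero versus one stray read. Resequencing your MDA product won't rule out early chimeras. The evidence mainly concerns deletions under 100 bp, so treat kilobase calls cautiously, especially with junction homology, and look for lost depth and heterozygosity inside them.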